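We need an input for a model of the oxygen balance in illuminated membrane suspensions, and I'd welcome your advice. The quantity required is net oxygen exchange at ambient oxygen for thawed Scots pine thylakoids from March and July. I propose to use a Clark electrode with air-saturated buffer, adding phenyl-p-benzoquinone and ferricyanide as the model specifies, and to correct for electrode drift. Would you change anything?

No, your setup measures what the model needs. Air-saturated buffer misleads when the aim is to compare photosystem II activity in thawed pine thylakoids, because light-driven oxygen uptake can conceal production. Those comparisons call for nitrogen purging. You want net exchange at ambient oxygen, so any uptake belongs in your answer, and purging would remove the condition you mean to study. Keep the buffer air-saturated, handle both months alike, and give the model your drift-corrected net values, including any negative ones.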